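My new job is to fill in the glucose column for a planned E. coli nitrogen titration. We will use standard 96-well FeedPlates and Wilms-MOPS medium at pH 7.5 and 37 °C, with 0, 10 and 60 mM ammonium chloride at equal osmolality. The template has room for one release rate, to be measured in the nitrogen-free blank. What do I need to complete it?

Measurable glucose delivery from these plates falls by about half above roughly 20 mM ammonium, in cell-free Wilms-MOPS at our pH and temperature. The blank would therefore overstate my 60 mM condition about twofold. The "high release ++" silicone barely responds to ammonium in this medium, but ours is standard.

For each ammonium level, I'll assay three separate cell-free wells per time point and correct for evaporation. I'll fit glucose mass against time below 13 mg, keeping an intercept for the opening burst. The template is getting three calibrations.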